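A neuroscientist would naturally assume that a method advertised as tolerating incomplete sampling works with any number of neurons. Yet in calcium imaging, multistep regression underestimates how strongly activity propagates, especially when few cells are followed. Animals with fewer visible cells can seem to have different networks.

A biochemist may likewise read slower tumbling of a fluorescent probe as binding to its target. But DNA and RNA in cell extracts also raise that reading, probably by thickening the solution, so an extract rich in them seems rich in target.

Each number responds to a second quantity, which misleads whenever samples differ in it.

Exercise

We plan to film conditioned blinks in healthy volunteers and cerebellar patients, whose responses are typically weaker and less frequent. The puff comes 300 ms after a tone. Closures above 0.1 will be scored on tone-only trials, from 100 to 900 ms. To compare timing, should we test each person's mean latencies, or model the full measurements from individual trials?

Solution

Learning strength is our second quantity, corresponding to cell count or nucleic acid content. In mice, small random lid movements pass the 0.1 threshold and account for more of a poor learner's detections. We should suspect this in people too. It would pull patients' onsets and peaks toward 500 ms, creating or exaggerating a delay.

Choose the individual trials, because each blink's amplitude can then enter the main model. Fit onset and peak separately against group, amplitude and session, with random effects for person and session within person. Do not center amplitude within people or groups. Plot amplitude against latency to check for scattered small movements and overlapping sizes, then refit without amplitude and report both estimates.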